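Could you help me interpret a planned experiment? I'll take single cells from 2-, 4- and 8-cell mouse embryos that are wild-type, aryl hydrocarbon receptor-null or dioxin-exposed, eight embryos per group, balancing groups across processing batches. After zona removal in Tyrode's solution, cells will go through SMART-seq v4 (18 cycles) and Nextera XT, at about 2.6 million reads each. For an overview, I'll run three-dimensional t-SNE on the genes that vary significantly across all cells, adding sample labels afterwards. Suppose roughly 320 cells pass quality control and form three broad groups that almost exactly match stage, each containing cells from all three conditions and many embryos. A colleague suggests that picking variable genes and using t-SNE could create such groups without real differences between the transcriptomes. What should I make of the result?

Let's imagine we've reported three stage-specific expression states and turned out to be wrong. Which step could have fooled us?

We start with your colleague's suspects. It's true that t-SNE can break continuous variation into islands, and selecting variable genes sharpens whatever structure is present. But neither step sees the labels. Islands made from noise would contain a mixture of stages, and we have about 320 cells sorting almost perfectly. Even allowing for sister cells resembling each other, dozens of separate embryos would have to land in the right groups by accident.

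So we go further back, looking for something technical that tracks stage. Balancing batches deals with processing day, but it can't equalise the cells themselves. Blastomeres shrink with each cleavage, and different RNA inputs can alter dropout and amplification noise over 18 cycles. Could that produce the whole pattern? It would have to outweigh major genome activation at the 2-cell stage, maternal transcript clearance and preparation for compaction. These cells are also unusually rich in RNA and deeply sequenced, so input effects should be minor beside those changes.

We should read the groups as real transcriptional differences between stages. PCA, plus early markers such as Zscan4 fading after the 2-cell stage, would illustrate that for your colleague. We shouldn't interpret the islands' sizes or spacing. The mixing of conditions tells us that stage dominates, while leaving room for receptor or dioxin effects, which we'd test within each stage using embryos as the units.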